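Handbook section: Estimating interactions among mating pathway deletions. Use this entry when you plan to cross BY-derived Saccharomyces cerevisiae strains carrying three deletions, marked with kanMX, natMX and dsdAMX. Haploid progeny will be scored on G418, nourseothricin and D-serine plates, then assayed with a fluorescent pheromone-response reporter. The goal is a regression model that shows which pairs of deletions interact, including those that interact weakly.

1. Before fitting anything, test both alleles of the dsdAMX locus by PCR in 20 plate-positive and 20 plate-negative progeny, spanning the other genotypes, plus both parents. Plan for about one wrong D-serine call in ten, possibly one in five, although only one locus in a single cross supports that estimate. The antibiotic markers can be scored by plate.
2. Do this even if parents and 1:1 ratios look right. Parents cover few genotypes, and opposite errors cancel.
3. If any mismatch is confirmed, type all progeny and review the medium. With balanced alleles, random, symmetric errors at rate e multiply that locus's interactions by about 1 − 2e, so weak ones may vanish. Errors tied to other alleles could create false interactions.
4. If n progeny all match, take 3/n as the approximate 95% upper limit on the error rate. Forty matches still allow about 15% shrinkage, so test more if that is too much.
5. Correct the disagreements, leave unresolved genotypes missing, and then fit the model.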